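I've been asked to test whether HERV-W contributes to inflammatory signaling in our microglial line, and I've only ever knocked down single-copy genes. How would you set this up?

Start by finding out which HERV-W copies your line expresses, then target sequence they share. Use stranded, paired-end RNA-seq from resting and stimulated cells with a locus-aware tool such as Telescope. Sequencing env RT-PCR products is a cheaper, narrower alternative. Confirm that the line is human, since mouse lines such as BV-2 lack HERV-W.

I'd design three independent siRNAs against the expressed copies and transfect at 10 to 20 nM, alongside nontargeting and reagent-only controls. Check whether they also hit ERVWE1, which encodes syncytin-1, or host transcripts containing HERV-W fragments. Measure knockdown at 48 to 72 hours with two primer pairs. DNase treatment and no-RT controls are essential because there are hundreds of genomic copies.

For each siRNA, also measure about five other expressed HERV families, including distant ones, in resting and stimulated cells, using primers that can't amplify HERV-W. Even specific siRNAs might lower them, possibly through interferon or NF-κB feedback on their promoters. If they fall, attribute any phenotype to reduced expression of several families after targeting HERV-W.

Then stimulate with something your line responds to, such as 100 ng/mL LPS or 10 ng/mL IL-1 beta. Measure IL6, CXCL10 and IFNB1 RNA at 4 to 6 hours, and secreted cytokines and viability at 24. Include unstimulated wells, since siRNA itself can trigger interferon. Effects shared by at least two siRNAs are unlikely to be off-target, but could still involve other families.

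If transfection is poor or inflammatory, use CRISPRi against the active promoters and check neighboring genes. If one locus dominates, delete it using unique flanking guides. Rescue with siRNA-resistant env, compared with a nontranslatable version, helps distinguish protein from RNA effects.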